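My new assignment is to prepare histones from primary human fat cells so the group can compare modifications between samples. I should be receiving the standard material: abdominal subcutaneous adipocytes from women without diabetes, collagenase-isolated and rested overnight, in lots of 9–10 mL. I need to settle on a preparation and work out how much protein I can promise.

Ordinarily I'd pellet nuclei through sucrose/NP-40 and extract those, but with adipocytes the yield varies from sample to sample, and I could waste a specimen. Acid applied to whole cells gives two to three times as much protein in fewer steps. It recovers practically all H3 and most H2B, and stained gels put histones near two-thirds of the product, perhaps generously.

So the acid goes in before the fat comes out. I'll add 0.33 M H₂SO₄ to washed, drained cells and give five immediate Dounce strokes. Ten minutes at 250 × g will float the oil for removal. I must keep both the pellet and the watery layer, rotating them together for two hours at 4°C. After a cold hour at 100,000 × g, the supernatant gets trichloroacetic acid to 25%, a night on ice, another hard spin, and four ice-cold acetone washes.

My opening guess of one cell volume of acid gets confirmed by H3 and H2B blots of cells and extract at equal cell equivalents. I'll extract directly and tell the group to expect roughly 100 µg per lot.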